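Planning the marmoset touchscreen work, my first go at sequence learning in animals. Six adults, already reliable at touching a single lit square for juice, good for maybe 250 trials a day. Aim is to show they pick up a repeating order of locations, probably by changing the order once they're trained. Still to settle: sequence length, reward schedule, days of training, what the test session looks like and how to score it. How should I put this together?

I'd train a short repeating order, then test with occasional out-of-order targets, because animals can start learning a looped replacement during the test.

- Use five locations in a ring, each visited once per cycle, with different orders across animals. Start with a few random sessions to measure each movement's baseline speed.
- Give the same small drop of juice for every correct touch, with a fixed delay of about a second for drinking. Rewarding only at the sequence's end confounds position with reward expectation.
- Train for about 200 trials daily, in blocks of 50, for 10 to 15 days. Speeding alone could just be practice.
- Test over five sessions, each with 50 normal trials followed by 150 containing 10 to 15% probes. Match probes for reach distance and location frequency, and reward them normally.
- Score median correct response time on probes minus ordered trials, adjusted for baseline, dropping the trial after each probe and long pauses. Wrong touches to the expected location are especially convincing. Show all six animals individually, treating animal as the unit of analysis.

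If probes show nothing, train another week, then try a whole random block between ordered ones. If they succeed, an eight-item order over four locations can test learning beyond simple pairs. Film the sessions, since hand switches and trips to the spout can swamp the effect.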